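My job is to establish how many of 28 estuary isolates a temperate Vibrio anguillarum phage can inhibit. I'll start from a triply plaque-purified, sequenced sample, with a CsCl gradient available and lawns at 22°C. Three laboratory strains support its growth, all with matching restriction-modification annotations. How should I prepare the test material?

A mixture of phages would inflate the count, but three rounds of plaque purification should exclude that. The loose end is the growth step before the assay, since material that passes every quality check can still bear the mark of its past. Rat insulin-producing cells left for about a week without serum stay alive, yet can stop dividing in response to glucocorticoids, for unknown reasons.

A correct sequence could reassure me just as falsely as their viability. If I grab whichever strain is handy, I may badly undercount.

The last host can make one phage inhibit a tenth of a panel or seven tenths, and neither gradients nor matching defence genes rule out a shift. Methylation is suspected but unproven. I'll therefore make stocks on at least two strains, equalise titres and spot them together in triplicate. I'll report a range for each stock with its host named, and plate dilutions before calling any zone an infection.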